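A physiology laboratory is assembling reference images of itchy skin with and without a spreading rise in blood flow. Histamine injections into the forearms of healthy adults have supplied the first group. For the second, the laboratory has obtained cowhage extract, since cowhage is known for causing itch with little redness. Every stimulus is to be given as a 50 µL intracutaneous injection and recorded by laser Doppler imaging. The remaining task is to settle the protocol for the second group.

Replace the extract with β-alanine or BAM8-22. Cowhage is nearly flare-free only on spicules. Injected, it produces an axon-reflex flare roughly ten times larger in area, probably because the liquid reaches deeper mechano-insensitive C-fibres. The two substitutes excite mechanosensitive fibres and largely spare those that drive flare.

1. Prepare β-alanine at 8.9 mg/mL and BAM8-22 at 0.04 mg/mL in synthetic interstitial fluid, pH 7.4. At this low dose, BAM8-22 may redden the injection site slightly but remains suitable.
2. Inject 50 µL of each, and of vehicle, at separate volar forearm sites at least 10 minutes apart.
3. Scan at baseline and at 1.5 and 3.5 minutes. Collect separate 0–10 itch and pain ratings every 10 seconds for 6 minutes.
4. Multiply the number of pixels exceeding baseline noise by the pixel area, keeping the larger result.

Start with about 1 cm² as the threshold for widespread flare, and check it against vehicle and histamine sites. The supporting evidence is limited, so pilot each stimulus and review individual images before labelling them.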